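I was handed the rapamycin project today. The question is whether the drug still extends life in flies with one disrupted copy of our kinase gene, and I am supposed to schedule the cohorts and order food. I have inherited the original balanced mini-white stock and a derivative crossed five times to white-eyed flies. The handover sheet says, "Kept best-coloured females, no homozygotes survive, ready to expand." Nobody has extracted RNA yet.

My drug comparison means nothing unless these flies carry the kinase allele, and "best-coloured" bothers me. If the stock had two insertions, crossing through females could have split them, and ours might have been the pale one that was discarded. The missing homozygotes don't reassure me, since another insertion could be lethal too.

Could qPCR settle it? I doubt it. A real heterozygote might drop only a quarter, and a wrong line might rise, which I could easily mistake for compensation.

So I'll first amplify across the transposon-kinase junction, with internal transposon and genomic controls, from the derivative and both parents. If the derivative lacks the junction, I'll restart from the balanced stock. Either way, I'll compare females of equal age each generation, breed every shade separately, and genotype founders once they have offspring. Positives could hold both insertions, so I'll continue to a single pigmented shade and test again.

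I don't know how common this is, but checking takes days and survival curves take months. Afterwards I'll schedule verified carriers and wild-type siblings, each with drug and vehicle.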